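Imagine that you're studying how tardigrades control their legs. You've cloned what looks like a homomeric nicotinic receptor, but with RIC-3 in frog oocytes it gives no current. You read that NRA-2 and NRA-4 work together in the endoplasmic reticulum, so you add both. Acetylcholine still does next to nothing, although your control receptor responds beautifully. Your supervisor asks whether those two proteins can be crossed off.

Notice that neither NRA protein was ever injected without the other. Helpers that each rescue a receptor can suppress its current together, even when they're supposed to be partners. So cross off neither. Inject receptor and RIC-3 with NRA-2 in one group, NRA-4 in another, and nothing extra in a third. Compare them side by side on day three. Keep a combination only if it beats the best single addition. This advice comes from limited nematode work, so repeat any tardigrade success with another frog's oocytes.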